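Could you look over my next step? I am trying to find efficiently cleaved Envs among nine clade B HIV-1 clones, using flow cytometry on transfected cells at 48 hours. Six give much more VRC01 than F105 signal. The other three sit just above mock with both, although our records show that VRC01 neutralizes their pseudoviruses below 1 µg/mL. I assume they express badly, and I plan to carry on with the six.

Restain those three first. Glycan shielding can leave an abundant, cleaved Env almost unstained by VRC01 despite neutralization, making your comparison uninformative. Measure expression outside the CD4 binding site, with 2G12 and PGT121. After subtracting mock, divide PGT151, F105, b6 and 39F each by a marker that binds. Keep any clone with high PGT151 and low values for the other three, judged against identically normalized cleaved and uncleaved controls. How often VRC01 misleads is unknown, so confirm by blotting immunoprecipitated plasma membrane Env, which should be mainly gp120.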